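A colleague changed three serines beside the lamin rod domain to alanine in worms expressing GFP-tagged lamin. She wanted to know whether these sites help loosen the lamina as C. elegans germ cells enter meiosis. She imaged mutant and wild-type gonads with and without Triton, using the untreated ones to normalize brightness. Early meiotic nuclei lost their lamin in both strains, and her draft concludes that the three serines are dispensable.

That conclusion is premature. Phosphorylation at the remaining sites may let detergent remove lamin even when its normal shift into the nuclear interior has failed. Her untreated gonads should supply a main readout. In single equatorial confocal planes, she should calculate (rim − background)/(interior − background) for each nucleus, then divide each gonad's transition-zone mean by its mitotic mean. Wild type should fall below 1. She should compare genotypes directly, with gonads as replicates. If the mutant lies closer to 1, the serines contribute to loosening despite normal extraction.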